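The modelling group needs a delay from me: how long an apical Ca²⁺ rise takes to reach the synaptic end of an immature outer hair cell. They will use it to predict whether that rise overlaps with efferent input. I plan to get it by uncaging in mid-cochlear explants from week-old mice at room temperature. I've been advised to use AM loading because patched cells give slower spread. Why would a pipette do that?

The cause is unsettled, but the effect is clear. In these cells, apex-to-base spread is roughly threefold slower with whole-cell loading than in intact, AM-loaded cells, and the responses are much smaller.

I know that a whole-cell pipette trades solutes with the cytosol and that buffers change how Ca²⁺ spreads. One candidate is that fresh chelator entering at the base holds back a signal heading toward it. Another is that overall buffering or washout slows spread, with basal stores adding a real directional bias.

I needn't choose between them, since an intact cell avoids pipette exchange under either account. What matters for the model is that a patched delay would be about three times longer, which could change the predicted overlap.

I'll load NP-EGTA AM and Fluo-4 AM, flash the apex, and read basal arrival from ΔF/F₀ plotted against position and time. The large responses probably saturate the dye, which could shorten the apparent delay, so I'll weaken flashes that give plateaus and tabulate delay against amplitude if it shifts. The modellers will get the intact-cell delay, labelled as measured at 22–24°C.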